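In image-based drug screens of primary cells on a feeder layer, adding the sample can make a healthy monolayer detach. This can happen with thawed pediatric acute leukemia cells, both myeloid and lymphoblastic, on hTERT-immortalized mesenchymal stromal cells (MSC) in fresh serum-free AIM-V in 1536-well plates. In strong cases, holes appear within a day and end as dense mixed clumps. Stroma-only wells stay intact, so relying on those controls misses the problem.

The layer lifts because of the added sample, though the mechanism is unknown. Detached cocultures give lower MSC counts and more scattered replicates, probably because software struggles to separate clumped cells. Half-maximal lethal concentrations (LC50) in fresh and MSC-conditioned medium agree poorly when the fresh-medium layer detaches strongly, and well when both layers hold. Detachment is the likely reason, though not an established one; running detaching and intact cultures side by side, with the same sample and medium, will settle it.

For acute myeloid leukemia (AML) samples that cause detachment, use MSC-conditioned medium. Rinse separate dishes of MSC at 70% confluence with PBS and incubate them in AIM-V for three days. Collect and centrifuge the medium, and use it directly to suspend the freshly thawed leukemia cells. Add 5,000 cells in 2 µL to the 4 µL already on the MSC in each well, giving one third conditioned medium. Expect markedly less detachment, but still an occasional strong case. Where the layer holds in both media, AML, B-lymphoblastic and ambiguous-lineage samples show similar day-four survival, and LC50 values agree about as well as independent repeats.

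To check your setup, split one thawed aliquot of a troublesome sample between fresh and one third conditioned medium, in replicate wells on one plate. Include stroma-only wells given matching additions, and image at 24 and 96 hours. Detachment only in fresh-medium cocultures shows that the fix works for that sample. If nothing detaches, try other samples, since even aliquots from one patient can behave differently. Where both layers hold, compare survival and LC50.

Don't assume that the problem or the rescue carries over to other feeders, serum-containing media, or larger or coated wells. For leukemias other than AML, run the check, with conditioned medium as the first remedy to try. When the monolayer stays intact in fresh medium, as it does in most screens, read the results as usual.

Inspect the coculture wells themselves before dosing and at readout. If the layer holds, carry on. If it detaches strongly, distrust the potency estimates and repeat with one third conditioned medium alongside fresh.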